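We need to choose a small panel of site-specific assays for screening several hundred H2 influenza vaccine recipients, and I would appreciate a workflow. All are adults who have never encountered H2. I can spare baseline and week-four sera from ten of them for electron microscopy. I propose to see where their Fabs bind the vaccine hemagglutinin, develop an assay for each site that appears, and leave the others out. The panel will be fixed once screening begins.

Choose the panel from maps on both H2 and H1 hemagglutinin. Nearly all adults have encountered H1, and after H2 vaccination their serum Fabs can appear at a new H1 site without being detected at the corresponding H2 site. The evidence extends to only one epitope in one recipient, but any site you wrongly exclude now will go unmeasured in your whole cohort.

1. Obtain the vaccine H2 and an H1 representative of your participants' earlier exposure. Two proteins and two bleeds for ten people make forty complexes, twice the number needed for H2 alone.

2. Purify IgG from each bleed and digest it with papain. As a starting point, incubate 500 μg of the Fab/Fc digest with 10 μg of each hemagglutinin, in separate tubes, for 16–20 hours at room temperature.

3. Isolate the complexes by size exclusion. Apply them to grids at about 20 μg/mL and stain with 2% uranyl formate.

4. Pick 100,000–400,000 particles per complex and classify them in 2D and 3D. Keep going with H1 if the first participant shows nothing extra, since it will not add a site in everyone.

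5. Compare baseline with week four on H2, and then make the same comparison on H1. Sites seen on H2 remain valid candidates for your panel.

6. For each site that emerges only on H1, run a quantitative competition assay on H1 with the paired sera. New density alone does not establish boosting, whereas a measured rise supports it.

7. Enter sites absent from H2 as "undetected" in your selection table. Do not label them unboosted, because even two antigens do not guarantee a complete map.

Fix the panel after the competition results are in. Include the sites that newly appear on H2 and every H1-only site with a confirmed rise, and use H1 as the screening antigen for the latter.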